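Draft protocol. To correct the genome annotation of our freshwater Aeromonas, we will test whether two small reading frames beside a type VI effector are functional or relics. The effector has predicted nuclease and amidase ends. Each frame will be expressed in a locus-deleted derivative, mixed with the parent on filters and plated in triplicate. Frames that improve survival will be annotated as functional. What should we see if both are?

Comments. Function is being defined as rescue, in a host whose vulnerability is assumed. Where a host suffers no harm, even a perfect antidote scores nothing.

You could therefore see just one frame protect. For reasons unknown, Aeromonas lacking immunity can survive a delivered domain that kills another species. If your amidase behaves that way, its partner would enter the database as a relic. Before annotating:

1. Confirm that each domain harms E. coli, exporting the amidase to its periplasm.
2. Delete the attacker's antibacterial effectors, checking that Hcp secretion remains and secretion-dependent killing disappears.
3. Return empty vector, the full effector or each truncation, and verify secretion.
4. Challenge both E. coli and kin carrying neither frame, either or both.
5. Credit any frame that specifically blocks a truncation in either species.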